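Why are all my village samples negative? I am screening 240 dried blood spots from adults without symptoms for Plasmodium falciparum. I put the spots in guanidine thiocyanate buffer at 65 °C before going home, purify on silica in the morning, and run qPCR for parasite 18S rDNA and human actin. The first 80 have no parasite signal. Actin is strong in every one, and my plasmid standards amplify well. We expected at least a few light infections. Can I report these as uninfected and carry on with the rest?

Your spots sit in hot guanidine all night, and your only evidence that extraction worked is a human gene. That treatment can make scarce parasite DNA undetectable while human DNA recovery improves. The loss can be thirtyfold or more, so these negatives cannot be reported yet. Your plasmid standards check only the PCR.

The main fix is to shorten lysis and judge extraction by the parasite signal. Repeat the 80 from unused spots as follows.

1. Make 3 M guanidine thiocyanate with 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Keep the alcohol and do not substitute guanidine hydrochloride, since either change can wipe out parasite detection.
2. Include a blank and a weak positive spot, around 2,000 parasites/mL, in every batch.
3. Shake at 65 °C for one hour. Allow two hours if you later need a long product, such as the roughly 2 kb kelch13 amplicon.
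4. Bind to silica, wash and elute straight away. If there is no time to finish, leave the spots dry until morning.
5. Run both assays. Accept negatives only if the weak positive amplifies for 18S and the blank stays clean. Good actin cannot rescue a batch whose positive failed.

The mechanism is unknown, as is the time at which loss begins. The evidence comes from one laboratory using cultured parasites, so check it with your own material. Extract at least three matched low-density spots for one hour and three overnight, and run duplicate reactions. With efficient amplification, overnight recovery relative to the short lysis is about 2^(one-hour Ct − overnight Ct), using the parasite Cts. A delay of five cycles would mean that about a thirtieth remains. Use the same approach for any future change, and confirm it in your final assay.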